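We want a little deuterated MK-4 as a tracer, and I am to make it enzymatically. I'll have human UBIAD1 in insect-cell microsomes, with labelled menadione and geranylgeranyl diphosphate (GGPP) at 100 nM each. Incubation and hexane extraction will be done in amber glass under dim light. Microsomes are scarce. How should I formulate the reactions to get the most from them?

Vitamin K is notoriously light-sensitive, but the amber glass and dim room cover that.

When yield is the aim, it is tempting to be generous with whatever is supposed to activate that class of enzyme. This assumes that an excess is at worst useless. An activator with one substrate can be an inhibitor with another, however, so its reputation tells me little about my own reaction.

I would be generous with MgCl₂, and would probably spend scarce microsomes making less tracer. For microsomal UBIAD1, going up to 30 mM pays when making MK-2 or MK-3 from the shorter geranyl or farnesyl donors. With GGPP the response runs backwards, and the best MK-4 yield comes without added magnesium.

Since other groups' experience is mixed, I'll spend a few small reactions before committing the stock. Each will have 5 µg protein in 1 mL of 100 mM Tris-HCl, pH 8.5, with 1 mM DTT, for three hours at 37 °C. I'll compare 0, 0.1, 1, 10 and 30 mM MgCl₂ and check pH from 7 to 9. Unless this batch shows a benefit, the production tubes get no magnesium supplement.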